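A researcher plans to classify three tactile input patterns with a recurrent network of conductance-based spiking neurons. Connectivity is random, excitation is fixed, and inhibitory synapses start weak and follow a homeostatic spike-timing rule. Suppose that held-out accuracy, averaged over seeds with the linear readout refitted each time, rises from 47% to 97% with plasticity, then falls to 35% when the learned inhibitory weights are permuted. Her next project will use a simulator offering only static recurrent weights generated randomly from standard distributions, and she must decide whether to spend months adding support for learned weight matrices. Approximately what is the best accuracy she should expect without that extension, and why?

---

What does she need to know? She needs the accuracy of the best random network she can tune. What has she measured? She has two particular networks without useful learned structure, and neither was tuned.

Is 47% her ceiling? I doubt it. Inhibition starts weak, so that network probably fires too strongly and washes out input differences. Is 35% the ceiling, then? That is about chance for three classes. A stale readout cannot explain it, because the readout was refitted. Averaging over seeds makes bad luck unlikely.

So does the permutation prove that learned structure is necessary? It shows that those weight values work badly when reassigned. But the rule gives each neuron inhibition suited to its own excitation. It may produce very uneven weights, with large ones restraining strongly driven cells. Shuffling could leave those cells saturated and silence others. With conductance synapses, misplaced large weights can also shunt the input. A narrow distribution with a different mean could behave quite differently. Nothing here tests that.

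Did plasticity learn anything about the classes? It had no labels, and its main job is to regulate firing rates. The readout does the classifying. Random recurrent networks generally support that well when their activity is in a responsive range, and three patterns are a modest demand. She can search for that range by adjusting inhibitory strength, weight spread and excitatory gain. Could each neuron need its own precise balance? That is possible with very uneven input drive, but I think it is less likely.

My estimate is that a tuned static random network will reach roughly 90 to 97%, close to the plastic one. This is an inference, and I am fairly confident only that it will far exceed 47%. She should hold off on the extension and spend a few days sweeping those parameters, choosing on validation data and scoring on fresh seeds and trials.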